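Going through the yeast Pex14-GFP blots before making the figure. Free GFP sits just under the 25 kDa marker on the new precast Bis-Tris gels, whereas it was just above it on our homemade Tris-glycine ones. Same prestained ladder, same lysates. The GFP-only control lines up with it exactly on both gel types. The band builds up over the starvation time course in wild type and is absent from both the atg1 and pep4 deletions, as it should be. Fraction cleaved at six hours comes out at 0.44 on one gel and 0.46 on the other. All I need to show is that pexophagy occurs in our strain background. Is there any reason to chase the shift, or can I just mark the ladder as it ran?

Just mark the ladder as it ran. Prestained markers carry dyes that alter their mobility, so their apparent sizes differ between Bis-Tris and Tris-glycine systems, easily enough to move free GFP across the 25 kDa mark. Your GFP-only control identifies the band, the atg1 and pep4 deletions show that it depends on autophagy and vacuolar proteolysis, and 0.44 and 0.46 agree well. You have shown pexophagy in your background.

State the gel type and running buffer in the legend, and include the GFP-only lane if there is room. If the manufacturer lists apparent marker sizes for your buffer system, use those for the labels.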